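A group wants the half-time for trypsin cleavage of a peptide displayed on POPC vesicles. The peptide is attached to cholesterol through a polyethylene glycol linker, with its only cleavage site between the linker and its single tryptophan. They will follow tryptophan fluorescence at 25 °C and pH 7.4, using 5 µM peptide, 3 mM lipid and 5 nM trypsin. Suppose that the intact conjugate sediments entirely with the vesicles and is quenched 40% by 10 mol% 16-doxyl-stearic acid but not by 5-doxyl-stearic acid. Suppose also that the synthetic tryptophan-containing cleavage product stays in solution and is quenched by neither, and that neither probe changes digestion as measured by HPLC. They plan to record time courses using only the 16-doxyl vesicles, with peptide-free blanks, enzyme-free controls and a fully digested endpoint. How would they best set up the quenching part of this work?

Cleavage should carry the tryptophan from the membrane, where 16-doxyl quenches it, into solution, where it escapes quenching. Both ends of that journey have been tested. The intact conjugate sediments completely, so there is no appreciable free pool being cut at its own rate, and the synthetic product neither binds nor is quenched. With one cleavage site and one tryptophan, each cut should contribute the same change in signal.

Leaving the membrane may also alter the tryptophan's intrinsic brightness and emission maximum. Does that call for a parallel time course with unquenched or 5-doxyl vesicles? It would if the aim were to say how much of the change comes from relief of quenching. For a half-time, however, both effects accompany the same event, so fluorescence at a fixed wavelength remains linear in the fraction cleaved. A dimmer product could reduce the amplitude, but it would not move the midpoint. The 5-doxyl probe quenches neither species and would add no kinetic information.

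A more serious possibility is that 10 mol% of a fatty acid changes the surface charge or packing enough to alter trypsin's access. The half-time would then apply only to the doped membrane. The HPLC comparison addresses this directly, by a method independent of quenching, and finds digestion unchanged.

The optical concerns are modest. Vesicles at 3 mM lipid will scatter ultraviolet light, but the peptide-free blanks measure that background, and constant attenuation cancels on normalization. Trypsin contains tryptophan, yet at a thousandth of the peptide concentration its contribution is negligible. Bleaching or gradual loss of the nitroxide would appear in the enzyme-free controls, and the digested endpoint avoids having to guess the plateau from an unfinished curve.

The group should proceed with the 16-doxyl vesicles alone, as planned, and read the half-time where the blank-corrected signal lies midway between the enzyme-free and fully digested levels. There is good reason for confidence in that value at the stated enzyme and substrate concentrations, and no further quencher series is needed.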